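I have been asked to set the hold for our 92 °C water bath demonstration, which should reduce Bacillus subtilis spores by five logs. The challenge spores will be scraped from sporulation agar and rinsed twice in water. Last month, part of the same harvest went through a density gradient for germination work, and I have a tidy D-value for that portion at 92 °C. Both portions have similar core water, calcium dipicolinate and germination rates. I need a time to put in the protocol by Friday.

My first thought is to multiply that D-value by five, but it describes the wrong preparation. Lightly washed spores survive wet heat better than purified ones from the same harvest, especially when grown on plates, as mine are. The matching core and germination measurements cannot reassure me, because they can stay constant while purification lowers resistance. If the true D were 1.5 times mine, five logs would become about 3.3. That is only arithmetic, and there is no established correction factor. I need to measure the twice-rinsed spores themselves.

First, I will record their sporulation format, washes, and any sonication or preheating. I will check under the microscope for debris, clumps, vegetative cells and germinated spores. Then I will pellet a suspension at an OD600 of 50 and estimate supernatant protein at 280 nm. Roughly 0.3–0.8 mg/mL suggests crude material, 0.1–0.2 repeated washing, and below 0.01 gradient purity. This describes my stock but cannot predict its kill time.

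Since we use both grades, I will split at least two independent harvests into rinsed and purified fractions, matching spore counts, cold storage and preheating. The evidence for the gap covers few strains, and preheating may have contributed, so that matching matters.

Next, I will heat each fraction in water at 92 °C, plate timed samples and plot log10(N/N0), where N/N0 is the surviving fraction. I will read off where each curve reaches −5. Only if it is straight all the way will I use D = −1/slope and a time of 5 × D.

The slowest-dying relevant preparation sets my hold, with heating lag and a margin for batch variation added. Finally, I will verify with that preparation at the coldest rack position, loading enough spores to detect a five-log drop. If anyone changes the rinsing, we measure again.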